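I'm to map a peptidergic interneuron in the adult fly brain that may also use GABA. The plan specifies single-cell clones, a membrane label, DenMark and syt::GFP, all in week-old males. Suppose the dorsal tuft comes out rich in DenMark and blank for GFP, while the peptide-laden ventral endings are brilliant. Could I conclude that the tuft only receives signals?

The obvious objection is poor reporter expression, but brilliant endings in the very same cell would dispose of that.

What bothers me more is that I'd be ruling out a whole category with a probe proven on one member. Probes depend on particular features, and variants without them read as nothing. Heparan sulfate is like that: after an enzyme knockout, this cell-surface sugar can stop binding antithrombin yet keep most of its 3-O-sulfate, because antithrombin recognises the modification only in certain motifs.

My antithrombin would be syt::GFP, and my motifs the two vesicle classes, dense-core for peptide and small clear for GABA. They often sit apart. If the tuft holds just the clear ones, I could miss its output and never look for its downstream partners.

So I could write only "probable input, synaptic output unresolved". Larval CCAP neurons make output synapses on DenMark-rich arbors with little syt::GFP, probably because that reporter goes largely with the peptide. My ventral endings wouldn't exclude the same thing here. Still, some peptidergic brain interneurons seem properly polarised, so I need to test it.

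I'll make matching nsyb::GFP clones and stain for peptide. If the tuft lacks both reporters, input is a fair reading. If it has nsyb::GFP puncta without peptide, I'll suspect mixed function and request serial-section electron microscopy, looking for clear-vesicle clusters facing postsynaptic thickenings.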